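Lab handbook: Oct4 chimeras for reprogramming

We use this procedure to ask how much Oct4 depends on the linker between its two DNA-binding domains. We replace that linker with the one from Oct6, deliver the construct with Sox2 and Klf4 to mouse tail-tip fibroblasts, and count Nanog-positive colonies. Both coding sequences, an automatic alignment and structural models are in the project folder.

1. Begin the swap after the last structurally equivalent residue of the POU-specific domain, so that this domain stays intact.
2. In each parent, mark every arginine and lysine of the cluster that opens the homeodomain. The run can start before the annotated domain does.
3. Match the clusters at both ends, putting a gap inside the shorter one. **This is the critical step.** Oct6's cluster is longer, so exchanging equal numbers of residues imports an arginine as "linker". That can make a partly active chimera look dead.
4. Stop the Oct6 segment just before its cluster, and resume at the first residue of Oct4's cluster. Let the protein's length change, because preserving the cluster matters more.
5. Read both junctions to confirm that the cluster retains Oct4's sequence, length and charge.
6. Build versions with and without any disputed residue, because the evidence for this effect comes from just one paralog pair. A third with a neutral residue helps distinguish charge from spacing.
7. Run all versions beside wild type at matched expression. Only the defect they share can be assigned to the linker.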